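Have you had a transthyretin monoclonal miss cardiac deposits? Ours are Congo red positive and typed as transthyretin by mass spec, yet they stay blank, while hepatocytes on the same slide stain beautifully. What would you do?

This is a recognized problem with transthyretin monoclonals, and I would trust the mass spec. The hepatocytes show that the antibody and detection work on nonfibrillar protein, so the epitope in the deposits is probably buried or missing.

1. Masking within the fixed fibrils is my first bet. On serial sections, compare your usual retrieval with 80 to 88% formic acid for 1, 5 and 10 minutes, and with pH 9 heat retrieval for 20 minutes. Use charged slides and wash well after the acid.
2. The epitope may have been cleaved off. Wild-type cardiac deposits, and many variant ones, are rich in C-terminal fragments starting around residue 50, so check where your clone binds. Try a polyclonal or a C-terminal antibody validated on amyloid.
3. The antibody may need the native fold, which retrieval cannot restore. That also calls for a different antibody.

I would run the retrieval series and the polyclonal together, with a known transthyretin-positive heart, a light-chain amyloid case to check specificity, and an adjacent Congo red section to confirm that deposits remain at that level. Rescue by retrieval indicates masking, while staining only with the polyclonal suggests a missing or conformational epitope.

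If both fail, report the type from Congo red and mass spec, and stop using this clone to exclude transthyretin amyloid.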